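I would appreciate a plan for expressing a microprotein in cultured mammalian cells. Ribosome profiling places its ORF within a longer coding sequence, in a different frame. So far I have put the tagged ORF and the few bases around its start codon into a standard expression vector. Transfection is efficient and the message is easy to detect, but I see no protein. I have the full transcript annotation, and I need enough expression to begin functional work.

Your first priority is to put back the native upstream sequence. A minimal insert seems efficient because it has no competing AUGs, but it can also lack sequence that helps ribosomes recognize the intended start. They then scan past it, however abundant the message is.

1. Assemble three constructs with identical tags and 3′ sequences. Keep your current one, add one with all native sequence from the relevant transcript's 5′ end, and add a copy of that long version with its upstream AUGs mutated.

2. Measure protein and mRNA from all three in cells, using the delivery method planned for your functional work. This comparison matters most. A benefit seen with DNA can diminish with mRNA transfection and reverse in cell-free translation, so an extract could select the wrong construct.

3. Check for a skipped start by tagging the product of a downstream AUG in another frame. Make the same change in every construct, since a downstream extension can itself alter expression. Less microprotein and more downstream product, at similar mRNA levels, indicate leaky scanning.

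4. Examine the AUG-free version. If it expresses, reinitiation after an upstream ORF is unnecessary, although the natural transcript might still use it.

5. Distinguish sequence from length with an unrelated, AUG-free leader of matching length and GC content. Then shorten the native leader progressively from its 5′ end to learn how much you need.

6. Mutate the microprotein's own start codon and verify that the band disappears.

Try the AUG-free native leader for production, because upstream AUGs still repress within a given leader. Keep the intact one for questions about regulation. This advice rests on limited evidence and the mechanism is unknown, so let your own comparison establish whether there is a gain and how large it is.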